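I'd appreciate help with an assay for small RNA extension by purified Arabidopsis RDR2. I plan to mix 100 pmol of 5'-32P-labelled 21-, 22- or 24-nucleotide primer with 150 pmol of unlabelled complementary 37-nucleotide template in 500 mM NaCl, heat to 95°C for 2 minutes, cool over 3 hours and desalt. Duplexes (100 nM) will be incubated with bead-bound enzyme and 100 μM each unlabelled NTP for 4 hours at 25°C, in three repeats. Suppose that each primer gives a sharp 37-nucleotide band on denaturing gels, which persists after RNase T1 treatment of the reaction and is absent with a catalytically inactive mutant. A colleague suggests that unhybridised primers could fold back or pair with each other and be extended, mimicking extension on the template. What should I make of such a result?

I'll start with the label, which sits on the primer's 5' end. With a 1.5-fold excess of template, high salt and slow cooling, nearly all the primer should end up in duplex. Desalting may lose some material, but duplexes of 21 to 24 base pairs should remain stable in reaction buffer at 25°C. The spare template could be copied from scratch, but with unlabelled NTPs those products would be invisible.

Could the small remainder of free primer fold back or dimerise and be extended? Such products would need active enzyme and might resist T1, so those two controls alone don't exclude the idea. Length is much more telling. Self-primed products would have sizes set by each primer's length and pairing position. For all three to end sharply at 37 nucleotides, they would have to gain 16, 15 and 13 nucleotides by a route that happens to match the template's length. Related primers could share a pairing site, but that coincidence, from a scarce and weakly paired substrate, is still very unlikely.

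I also wonder whether the label could reach another 37-nucleotide molecule. Leftover labelled ATP from the kinase reaction might initiate a new strand, but desalting removes most of it, and 100 μM unlabelled ATP swamps the rest. Labelling of the template by leftover kinase should be prevented by the heating, and would appear with the inactive mutant too. Finally, an untemplated tail would usually give a ladder and be cut by T1 at any exposed G, whereas a templated extension stays paired and protected until I denature it for the gel.

I would therefore read the result as RDR2 extending each annealed primer to the end of the template, making double-stranded RNA. A primer-only lane would answer your colleague directly, but I would expect no 37-nucleotide band there, and the conclusion is already well supported.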